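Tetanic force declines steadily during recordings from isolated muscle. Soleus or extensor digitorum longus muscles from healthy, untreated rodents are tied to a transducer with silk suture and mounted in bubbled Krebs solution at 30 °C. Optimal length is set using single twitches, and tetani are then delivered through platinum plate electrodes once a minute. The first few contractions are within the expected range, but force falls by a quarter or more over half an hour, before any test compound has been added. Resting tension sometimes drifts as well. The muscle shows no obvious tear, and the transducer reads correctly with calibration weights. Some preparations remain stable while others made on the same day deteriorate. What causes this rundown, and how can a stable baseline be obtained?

The likeliest cause is slipping knots or stretching attachments, which let the muscle shorten below optimal length. That would explain both the drifting resting tension and the variation between preparations. Hidden dissection damage and a hypoxic core come next.

To distinguish them, rest a fading muscle for five minutes and find optimal length again. If resting tension had fallen and force returns, the attachment has moved. Tie double square knots with wet silk on the tendon, close to the muscle, and keep the suture short. An ink mark beside each knot reveals slippage.

Rising resting tension with force that does not recover suggests damage or hypoxia. Opaque patches point to damage, so handle only the tendons, avoid stretching, and dissect under oxygenated Krebs. If larger muscles fail most, or longer rests help, suspect oxygen supply. Bubble continuously with 95% O2 and 5% CO2, confirm pH 7.4, and drop to 25 °C. Adult rat muscles are often too thick, so use young animals or mice.

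For the next run, equilibrate for 15 to 20 minutes, give three tetani to seat the knots, and reset the length. Space tetani three to five minutes apart, lasting about 300 ms for EDL and 800 ms for soleus, with confirmed supramaximal stimulation. Add compound only once three successive tetani agree within 5%, discard preparations that keep falling, and run the opposite muscle as a vehicle time control.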